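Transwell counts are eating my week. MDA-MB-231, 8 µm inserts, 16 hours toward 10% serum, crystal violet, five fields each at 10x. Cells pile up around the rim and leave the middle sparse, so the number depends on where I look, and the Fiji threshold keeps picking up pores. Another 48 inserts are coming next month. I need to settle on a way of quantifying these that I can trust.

I'd stop sampling fields and count nuclei across the whole membrane. Fix in 4% paraformaldehyde for 15 minutes, swab the top thoroughly, and stain with 1 µg/mL DAPI in 0.1% Triton for 10 minutes. Tile the underside at 4x or 5x. This removes field selection, and pores largely disappear in fluorescence. Skip crystal violet, which interferes.

In Fiji, use one macro with a fixed circular region, background subtraction, threshold, watershed and Analyze Particles. Exclude only the outermost edge, where the swab misses cells. Check it against hand counts from a few sparse and crowded areas, aiming for agreement within about 10%, and switch to StarDist if nuclei merge.

Before the big batch, focus through the rim of a spare insert to see which side those cells are on. If they're on top, use a finer swab. If they're underneath, check for central bubbles, use the recommended volumes, and let the plate settle level for 15 minutes without swirling. Run duplicate or triplicate inserts with a serum-free control.

Without a tiling microscope, elute the crystal violet in 200 µL of 10% acetic acid and read at 590 nm against a stained cell-free insert. That also works on your existing inserts, though it's less sensitive and includes any unswabbed cells.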